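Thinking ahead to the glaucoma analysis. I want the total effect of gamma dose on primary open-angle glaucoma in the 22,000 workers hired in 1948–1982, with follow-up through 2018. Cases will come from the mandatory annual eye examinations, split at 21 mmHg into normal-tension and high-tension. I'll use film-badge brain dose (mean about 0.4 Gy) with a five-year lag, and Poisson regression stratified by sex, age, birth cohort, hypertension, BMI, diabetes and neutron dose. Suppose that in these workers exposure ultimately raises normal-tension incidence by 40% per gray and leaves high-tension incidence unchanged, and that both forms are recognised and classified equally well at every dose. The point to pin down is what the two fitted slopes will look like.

The normal-tension slope should be positive, with an excess relative risk of about 0.4 per gray, and the high-tension slope should be near zero. On a linear model, that means a normal-tension rate ratio of roughly 1.16 at the mean dose of 0.4 Gy and 1.4 at 1 Gy, with the high-tension ratio staying around 1 throughout.

Radiation also causes cataracts, so does leaving cataracts and their surgery out of the model distort this? One route would be through detection: cloudy lenses could obscure the optic disc, extra eye care could uncover more cases, or surgery could lower pressure and move cases below 21 mmHg. Each requires recognition or classification to vary with dose. Here both are equally good at every dose, and everyone has the same annual examination, so that route is closed.

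The other route would be a real influence of cataract or surgery on glaucoma onset. But radiation-induced cataract comes after exposure, which makes it a step on the causal path. Whatever it contributes is already part of the 40% increase and the unchanged high-tension rate. Adjusting for it could remove part of the total effect I want to estimate.

I will therefore fit the models as planned, without cataract terms. Sampling error will move both estimates somewhat, with the interval widths depending largely on the number of cases of each form, but I expect them to centre near 0.4 and zero.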